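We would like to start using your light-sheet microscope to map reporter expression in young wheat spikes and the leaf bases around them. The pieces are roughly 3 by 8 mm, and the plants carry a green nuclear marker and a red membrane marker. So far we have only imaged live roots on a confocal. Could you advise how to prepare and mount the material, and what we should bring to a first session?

I'd start with fixed, cleared pieces, as live spikes this thick scatter too much. Remove unwanted outer leaves, vacuum infiltrate with 4% PFA in PBS, and fix for about two hours. Wash, then clear in ClearSee for two to four weeks in the dark, changing it every two days. Check both markers on your confocal before and after, since detergent can weaken membrane signal and some green proteins survive clearing poorly. If green fades, try three hours of fixation under cycled vacuum on a spare piece, though it may not rescue every protein.

Leave a stem stub for gluing to the holder, or embed in 1% low-melting agarose and equilibrate in ClearSee for two days. Please confirm with us beforehand that the chamber and objectives suit ClearSee (refractive index about 1.41).

Bring five or six pieces, some halved lengthwise, an identically treated wild type, about 100 ml of ClearSee, your fluorophore names and a 1 TB drive.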